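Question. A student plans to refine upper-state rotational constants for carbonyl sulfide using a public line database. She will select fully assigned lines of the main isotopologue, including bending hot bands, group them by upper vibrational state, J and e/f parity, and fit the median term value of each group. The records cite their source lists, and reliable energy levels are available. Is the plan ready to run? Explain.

Model answer. The plan treats a classification made by others as if it were part of the measurement. Yet accurate values can be wrongly classified, and a median protects a group only while the intruders are few enough.

In this case, upper J and parity are inferred from the branch. A line assigned one J too high contributes a term value about 2BJ too low for its group, and the opposite mistake contributes one too high. Confusing Q with P or R also flips the parity. With few lines per level, the median itself may belong to another state, distorting the constants or imitating a perturbation.

One step is therefore missing. A reputable database can carry wrong branches on a large fraction of lines with intact positions, intensities and lower states, as HITRAN2020 does for the main HCN isotopologue. The cause is unknown, so the rate for carbonyl sulfide needs measuring. She should match records to their sources by exact lower state, position (starting at 0.005 cm⁻¹) and intensity (within twofold), then compare upper labels. If disagreements are negligible, she can proceed. Otherwise, she should find which allowed upper level reproduces E″ + ν and correct branch and parity before taking any medians.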